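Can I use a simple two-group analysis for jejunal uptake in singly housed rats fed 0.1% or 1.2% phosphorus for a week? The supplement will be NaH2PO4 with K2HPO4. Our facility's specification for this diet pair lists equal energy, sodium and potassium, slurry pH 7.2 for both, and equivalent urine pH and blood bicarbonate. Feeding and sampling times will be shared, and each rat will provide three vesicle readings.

A large supplement always raises the question of whether something travelling with it will be scored as its effect. With dihydrogen phosphate alone, that something is acid, which sodium controls miss. It may explain a paradoxical rise in uptake that pH-matched diets don't reproduce, though laboratories report mixed results, so it's worth checking any diet sheet.

Yours settles it. The confounding needs unequal acidity, and your blend gives the same food pH and the same acid-base readings as the base, with cations matched too. You need no additional diet group or pH covariate.

Average the three readings for each rat, compare groups with Welch's t-test, and report the difference with its confidence interval as the response to dietary phosphate.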